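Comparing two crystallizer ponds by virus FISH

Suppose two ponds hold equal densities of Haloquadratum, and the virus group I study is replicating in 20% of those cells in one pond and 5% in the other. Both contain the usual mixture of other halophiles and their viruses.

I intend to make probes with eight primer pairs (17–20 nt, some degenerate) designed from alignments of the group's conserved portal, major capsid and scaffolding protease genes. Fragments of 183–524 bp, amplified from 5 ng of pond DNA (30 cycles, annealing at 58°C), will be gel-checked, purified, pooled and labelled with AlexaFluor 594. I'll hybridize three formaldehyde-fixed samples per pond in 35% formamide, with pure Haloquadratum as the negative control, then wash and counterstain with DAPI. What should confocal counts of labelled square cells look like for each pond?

My probe starts as mixed pond DNA, so I first wonder whether degenerate primers could copy other viruses. They will collect variants within the group, which I want. Unrelated products would need two priming sites and the right length, then an abundant target inside square cells. Portal and capsid genes diverge greatly between viral groups at the nucleotide level, so substantial cross-labelling seems unlikely. The pure culture checks host binding and autofluorescence, and sequencing the products would confirm their identity.

Next, the cells must survive. Haloquadratum lyses in dilute solutions, but adequate formaldehyde fixation in its own brine preserves recognisable squares for FISH. Losses would distort the percentage only if they depended on infection.

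Then I need enough light. Eight fragments cover roughly 3 kb, probably carrying tens of dyes or more per viral genome. A lone genome could be missed, but replicating virus supplies tens to hundreds of copies, provided I denature the target DNA. I would mainly lose the earliest infections, similarly in both ponds, while single attached virions should add little.

I'd expect about 20% of square cells labelled in one pond and about 5% in the other, both perhaps slightly low, preserving a roughly fourfold difference, with the pure culture essentially unlabelled.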